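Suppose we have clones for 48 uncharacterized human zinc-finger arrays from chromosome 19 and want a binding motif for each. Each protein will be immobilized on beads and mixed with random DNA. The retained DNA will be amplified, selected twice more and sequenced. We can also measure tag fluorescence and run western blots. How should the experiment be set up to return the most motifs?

Start from how a motif arises. If a cycle retains preferred sequences r times as efficiently as other DNA, n cycles multiply their relative abundance by about rⁿ. Without protein able to bind specifically, r stays near one and further cycles achieve little.

Fluorescence reports a folded tag, and a blot reports chain length. Neither measures r, so both can only flag failed expression.

Next, the expected number of motifs is 48p, where p is the chance that a preparation works. Protein source appears to affect p most. It is roughly one half for wheat germ extract, one sixth for human cell lysate and one tenth for E. coli translation, giving about 24, 8 or 5 motifs. Sources that work generally agree on the motif, so choose the highest p, even though human cells seem more natural. The procedure follows.

1. Clone into an SP6 wheat germ vector with N-terminal eGFP, making both full-length and array-only forms of large proteins.
2. Run high-yield coupled transcription-translation, providing 5 µL per selection per cycle.
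3. Coat 1 µL of protein G magnetic bead slurry per selection with anti-GFP antibody.
4. Block beads and plates with BSA for 15 minutes, and wash. Capture protein for an hour at room temperature, then rinse out extract and template.
5. Add library for an hour in mild buffer containing zinc and about 140 mM KCl at pH 7. Wash extensively.
6. Follow each amplification with one extra cycle using fresh primers and nucleotides, then mung bean nuclease, to limit single-stranded artifacts.
7. Verify enriched motifs independently or by replication, and retry failures in lysate.

The values of p are uncertain because they partly reflect differences in constructs and protocols, and the reason for the advantage is unknown. Estimate your own by counting reproducible motifs from matched constructs, including known binders, in a single batch.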